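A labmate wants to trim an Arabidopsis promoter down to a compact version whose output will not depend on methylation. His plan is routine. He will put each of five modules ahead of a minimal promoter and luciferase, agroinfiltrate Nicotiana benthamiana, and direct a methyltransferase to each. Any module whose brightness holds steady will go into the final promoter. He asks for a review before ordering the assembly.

A reporter in N. benthamiana leaves can show no noticeable gain with a targeted methyltransferase and still dim markedly when methylation is removed. His selection rule could therefore admit exactly the kind of module he wants to exclude. That behavior is known from a single methylation-activated Arabidopsis element, and he should regard the starting methylation of his five modules as unknown.

The plan needs a parallel demethylation arm. Each construct should carry the module, a 35S minimal promoter and luciferase, together with UBQ1-driven dCas9-TET1cd and one guide. He should try a central guide and one at either end in separate constructs, since a poorly placed guide can miss the response. Catalytically dead TET1cd and dCas9 alone distinguish catalysis from occupancy, while a scrambled guide and the methylation-independent LAP1 element reveal nonspecific effects. All leaves then get the same luciferin spray and imaging.

My recommendation is to hold the order until both arms are read, and to drop any module that responds specifically to active TET1cd, even if the methyltransferase left it steady.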